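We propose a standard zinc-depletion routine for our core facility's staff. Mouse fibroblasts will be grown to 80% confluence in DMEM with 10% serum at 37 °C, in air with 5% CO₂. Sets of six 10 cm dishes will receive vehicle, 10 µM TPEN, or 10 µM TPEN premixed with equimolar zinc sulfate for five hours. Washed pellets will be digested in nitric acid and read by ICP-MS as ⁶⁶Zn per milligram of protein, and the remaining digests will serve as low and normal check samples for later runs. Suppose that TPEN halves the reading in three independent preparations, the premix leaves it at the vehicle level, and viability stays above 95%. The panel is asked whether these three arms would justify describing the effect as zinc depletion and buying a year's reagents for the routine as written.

My first concern with TPEN is that it might merely bind zinc inside the cell, lowering availability without removing any. That would matter for a fluorescent probe, but nitric acid digestion and ICP-MS count zinc whether it was bound to protein or to chelator. A lower reading in washed pellets therefore means less zinc retained. The membrane-permeant complex could leave during incubation or washing, and either route gives a zinc-depleted pellet.

Could dying cells explain it? TPEN can trigger apoptosis, but viability stays above 95% at five hours, and normalising to protein allows for lost cells. A denominator effect would require protein per cell to roughly double in that time, which is implausible in nearly confluent fibroblasts. The premix also argues against a general effect of adding the compound, since loading it with zinc abolishes the fall.

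I also wonder about copper and iron, which TPEN binds. The premix would not fully exclude their involvement in some downstream phenotype, because occupying the chelator can blunt its action on other metals too. But the claim here is only that zinc falls, and zinc is what is being measured. Additional metal arms would answer a question the facility is not asking.

What about the measurement itself? Sulfur-containing ions can interfere at mass 66, and zinc contamination is common. Yet the arms share essentially the same matrix, so a common background would shrink the fractional difference rather than create it. Sporadic contamination is unlikely to raise vehicle and premix equally while sparing TPEN in three independent preparations. Serum zinc could shift the size of the effect between lots, but each set carries its own vehicle comparison, and the routine does not depend on an exact halving. Zinc is also stable in acid digests, so the leftovers are sensible check samples once their values have been measured.

None of these objections undermines the result. I am confident that the three arms justify calling this depletion of total cellular zinc, and I would approve the year's reagents for the routine as written.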